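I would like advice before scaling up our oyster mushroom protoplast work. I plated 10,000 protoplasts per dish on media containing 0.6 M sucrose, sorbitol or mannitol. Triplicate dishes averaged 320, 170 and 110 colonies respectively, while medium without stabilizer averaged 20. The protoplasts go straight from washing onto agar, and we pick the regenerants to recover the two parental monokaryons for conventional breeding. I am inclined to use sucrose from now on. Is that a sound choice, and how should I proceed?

Counts like yours arise from two sources. Protoplasts rebuild their walls and form colonies when the medium keeps them from bursting, while leftover hyphal fragments grow with or without that protection. Subtracting the unsupported count therefore estimates true regeneration.

Such a ranking misleads when it is used to pick the sugar for the buffer and PEG solution in a DNA transformation. The best sugar for regrowth can nearly fail there, so the choice has to rest on transformant counts. Your protoplasts go directly onto agar, with no DNA or PEG step. Regeneration is the very outcome you need, so go ahead with sucrose.

1. Calculate percent regeneration as 100 × (colonies with stabilizer − colonies without) / protoplasts plated. Your figures give 3.0% for sucrose, 1.5% for sorbitol and 0.9% for mannitol. Check that no single dish accounts for the lead.
2. Prepare the larger batch with the same culture age, digestion and washes. Filter out hyphal debris carefully, since fragments will mostly give you the dikaryon again.
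3. Count the protoplasts and spread them on 0.6 M sucrose medium. About 1,000 to 1,500 per dish should leave the colonies far enough apart to pick. Keep a few dishes without stabilizer to track the background.
4. Incubate as before and transfer colonies over several days. Include small, late ones, because monokaryons often grow more slowly.
5. Examine each isolate under the microscope and keep those without clamp connections. Check again after subculture.
6. Pair the candidates on agar. A pair that forms clamps represents the two compatible nuclear types you want.

One type may turn up much more often than the other, so keep picking until you have several of each.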